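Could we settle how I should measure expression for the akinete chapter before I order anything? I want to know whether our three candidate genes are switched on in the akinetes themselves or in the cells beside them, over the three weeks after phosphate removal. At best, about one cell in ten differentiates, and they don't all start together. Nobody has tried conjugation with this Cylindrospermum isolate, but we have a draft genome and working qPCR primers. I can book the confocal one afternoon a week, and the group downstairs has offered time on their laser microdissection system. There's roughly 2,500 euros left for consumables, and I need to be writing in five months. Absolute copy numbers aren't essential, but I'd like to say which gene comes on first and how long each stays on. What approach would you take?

I would use smFISH on intact filaments, backed by bulk RT-qPCR, provided a pilot shows that probes can enter akinetes. Imaging separates an akinete from its neighbors and lets you stage each cell, whereas bulk measurements blur rare, asynchronous events.

Start a culture now and sample at days 0, 2, 4, 7, 10, 14, 17 and 21, with three biological replicates. Fix in 4% formaldehyde for 30 to 60 minutes, store in 70% ethanol, and freeze matching pellets. Run qPCR first, with bead beating to break akinetes, to confirm expression and find the useful window.

Initially, order only a labeled EUB338 rRNA probe. Spend three weeks testing access in young and mature akinetes, starting with lysozyme at 1 to 5 mg/ml for 15 to 60 minutes at 37 °C. Scan unstained cells before choosing dyes, because phycobiliproteins and chlorophyll can swamp orange and red channels. Methanol extraction helps with chlorophyll.

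If that works, buy one set of 30 to 48 oligos against your best-expressed gene, then the others once you see signal. Allow very roughly 600 euros per set, but get quotes, and check transcript lengths, as targets under about 600 bases are difficult. Keep the rRNA control so that an impermeable akinete isn't scored as switched off.

Aim for about 50 akinetes per stage per replicate, plus adjacent and distant cells, staging by size, granulation and envelope. That gives you order of onset by stage, though durations will be estimates because you aren't following individual cells. Try to finish imaging by month four.

If the pilot fails by week six, use microdissection and qPCR on pools of stage-matched akinetes, neighbors and distant cells. It bypasses probe entry, but low yield and carryover from adjacent cells make it second choice. I wouldn't attempt reporters, since establishing conjugation could consume all five months.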